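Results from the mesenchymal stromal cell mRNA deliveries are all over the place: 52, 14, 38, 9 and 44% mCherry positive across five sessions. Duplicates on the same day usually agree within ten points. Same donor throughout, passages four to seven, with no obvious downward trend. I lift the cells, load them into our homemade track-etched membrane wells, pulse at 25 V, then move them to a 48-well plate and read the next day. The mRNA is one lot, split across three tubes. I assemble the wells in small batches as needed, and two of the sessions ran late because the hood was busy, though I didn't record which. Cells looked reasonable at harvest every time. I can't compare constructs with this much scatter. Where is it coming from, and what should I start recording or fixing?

Agreement within days points to something shared by each session, and I would suspect the well batches first.

1. Batches can differ in leaks, glue-blocked pores, membrane face or electrode gap. Build one large batch with a fixed spacer, leak test it, and record each well's resistance in buffer.
2. Variable waiting changes cell health and membrane contact. Lift cells only once the hood is yours, fix the dissociation time and cell count, spin at about 150 g for five minutes, and pulse after a fixed delay.
3. One mRNA tube may have degraded. Check all three on a denaturing gel or Bioanalyzer, make single-use aliquots at −80 °C, and wash away serum, which contains RNases.
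4. Culture state can vary without a passage trend. Harvest at 70 to 80% confluence, a fixed time after feeding.

To separate these, use one harvest to compare two well batches, each pulsed promptly and after an hour's wait in suspension, in duplicate. Lipofect each mRNA tube alongside. Booking records or file timestamps may also reveal whether the late sessions gave 9 and 14%.

If scatter persists, suspect the seal, since spinning alone may not seat cells tightly on polycarbonate. Compare your usual wells with a few hours' attachment on fibronectin, or with alumina-coated membranes pulsed promptly. Alumina probably speeds adhesion, though the benefit for your cells is uncertain.

From now on, log well batch, membrane lot and coating, tube, thaw count, confluence, times from lifting and loading to pulsing, and viability. Meanwhile, you can compare constructs by running them side by side and normalising to a reference mRNA in every session.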